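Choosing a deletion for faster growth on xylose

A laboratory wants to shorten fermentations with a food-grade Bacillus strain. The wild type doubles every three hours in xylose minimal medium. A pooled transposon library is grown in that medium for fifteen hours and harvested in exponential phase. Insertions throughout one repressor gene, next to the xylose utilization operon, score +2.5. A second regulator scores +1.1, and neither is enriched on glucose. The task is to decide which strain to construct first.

A quick pick of the top hit can mistake a barely growing mutant for a good one when the parent cannot use the substrate. Against a static pool, any growth produces great enrichment, and a second repressor may still block the pathway. Such screens call for finding a likely partner and building the double deletion alongside both singles.

This parent, however, doubles on xylose every three hours. Its whole pathway already operates, and the scores measure gains over a growing population. The ranking can be read in the ordinary way.

Fitness is approximately log2(final abundance/initial abundance), centered on the typical gene. A typical mutant completed about five doublings, so +2.5 implies about seven and a half, or an average doubling time near two hours.

Make an in-frame deletion of the top repressor. Compare it with the wild type in replicated xylose cultures, recording lag, growth rate and final density, and adopt it if the gain holds. The weaker hit remains an option for later improvement, but nothing here requires a double in the first round.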